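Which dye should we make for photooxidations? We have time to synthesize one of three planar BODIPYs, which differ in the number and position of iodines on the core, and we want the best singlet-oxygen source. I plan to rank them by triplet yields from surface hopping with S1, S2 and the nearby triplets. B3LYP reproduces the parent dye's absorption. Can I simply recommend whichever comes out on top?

First check your functional against ADC(2) for each dye's iodine lone-pair (nπ*) and C–I σ* states, adding roots until they appear. Your ranking depends on spin–orbit coupling, which is a few cm⁻¹ among low ππ* states but hundreds or more with the nπ* states you omit. Simply adding roots is insufficient, because B3LYP can underestimate these charge-transfer states by over 1 eV, inflating their mixing however good the absorption looks. Try M06-2X or Tamm–Dancoff BHLYP, keep one that places them reasonably, and propagate with them included. Treat close yields as ties.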